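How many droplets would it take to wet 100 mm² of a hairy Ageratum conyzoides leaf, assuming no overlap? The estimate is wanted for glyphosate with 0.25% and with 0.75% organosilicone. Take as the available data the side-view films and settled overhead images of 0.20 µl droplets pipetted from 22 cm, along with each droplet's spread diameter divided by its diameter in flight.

The count is N = 100/A, where A is mean footprint area in mm². A droplet holding liquid volume V and air volume G has diameter D₀ = [6(V + G)/π]^(1/3). Air therefore lowers the ratio D/D₀ at any given spread diameter D.

That plausibly explains why these droplets on Ageratum score lower at 0.75% while wetting roughly a tenth to a third more leaf.

N needs no D₀, but bursting bubbles can enlarge A. So screen the films for bubbles, then calculate N from areas measured at equal liquid volume, height and settling time.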